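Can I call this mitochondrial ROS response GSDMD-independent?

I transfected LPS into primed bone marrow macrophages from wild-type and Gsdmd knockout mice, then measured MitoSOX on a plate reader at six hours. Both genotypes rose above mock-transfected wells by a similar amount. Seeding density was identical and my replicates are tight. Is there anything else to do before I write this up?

Comparing whole-well fluorescence assumes that equal seeding leaves equal numbers of cells at the end. Cytosolic LPS breaks that assumption, because wild-type macrophages rupture and drop out of the measurement. A few bright cells can then match many dim ones.

Repeat the experiment with and without 5 mM glycine, including mock controls for each combination. Glycine holds off rupture while GSDMD pores stay active, which lets you measure the cells you were losing. Add it an hour before transfection and include it in the stain, washes and reading buffer.

The essential check is lactate dehydrogenase (LDH) in supernatant taken before staining. Percent release is 100 × (sample − mock)/(fully lysed − mock), and protected wild type should fall to about the knockout value. Evidence for this approach is limited, so don't assume protection after LPS transfection. If a gap remains, transfect less or read sooner.

Divide blank-subtracted fluorescence by the matching mock value, then test the genotype-by-glycine interaction by two-way ANOVA across independent experiments. A wild-type excess appearing with glycine supports a masked GSDMD contribution. Continued equality with matched LDH argues against a large one at that time.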